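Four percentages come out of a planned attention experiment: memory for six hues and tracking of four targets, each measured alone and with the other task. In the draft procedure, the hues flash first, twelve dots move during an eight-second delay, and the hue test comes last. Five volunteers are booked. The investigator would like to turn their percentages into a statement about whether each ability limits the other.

Define each cost as C = logit(accuracy alone) − logit(accuracy combined), with logit(p) = ln[p/(1−p)].

A positive C requires both competition and some sacrifice of that task. Under the draft, hues must outlast an intervening activity that volunteers can prioritise. Thus tracking's C can be zero with or without competition, even at matched difficulty.

To separate those explanations, remove tracking's privileged position. Cue targets as the hues appear, end with both tests on screen, and afterwards draw one question at random. Neglecting either task now risks errors, and two positive costs demonstrate mutual interference, though possibly at encoding.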